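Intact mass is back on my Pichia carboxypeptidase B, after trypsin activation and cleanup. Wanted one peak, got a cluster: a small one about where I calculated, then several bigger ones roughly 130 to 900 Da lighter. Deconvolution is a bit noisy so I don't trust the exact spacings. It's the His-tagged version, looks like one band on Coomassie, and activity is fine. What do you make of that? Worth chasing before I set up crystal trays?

Assuming the tag is C-terminal, your enzyme is probably nibbling it off. Each histidine is 137 Da and six total 823, roughly your range. CPB prefers lysine and arginine, but can remove histidine slowly. I'd give it a day, since uniform ends can help crystallization.

1. Rerun the mass after careful desalting, looking for 137 Da steps. Irregular spacings suggest extra trypsin cuts followed by lysine or arginine loss, which calls for gentler activation. Steps of 162 Da indicate mannose.
2. Incubate an aliquot overnight at room temperature with the trypsin inhibited. If the cluster converges on a lighter mass, treat the batch likewise.
3. Polish by ion exchange, or pass over nickel and keep the flow-through.

Set trays with some now anyway, as ragged tails are often tolerated. Next time, put the tag before the propeptide so activation removes it.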